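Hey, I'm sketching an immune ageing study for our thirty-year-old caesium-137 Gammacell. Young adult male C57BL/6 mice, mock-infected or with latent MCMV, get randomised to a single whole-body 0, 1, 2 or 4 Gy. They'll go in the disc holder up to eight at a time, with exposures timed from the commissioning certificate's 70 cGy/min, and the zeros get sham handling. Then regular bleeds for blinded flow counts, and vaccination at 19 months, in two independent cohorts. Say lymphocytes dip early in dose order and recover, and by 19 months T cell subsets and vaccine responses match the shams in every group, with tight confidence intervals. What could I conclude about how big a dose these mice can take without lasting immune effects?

I first need to set the source's age beside its half-life. Caesium-137 halves in about 30 years, so the certificate's 70 cGy/min is now roughly 35. Exposures of about 1.4, 2.9 and 5.7 minutes would deliver roughly 0.5, 1 and 2 Gy. Lymphocytes are sensitive enough to dip in dose order across that range too, so the bleeds would look reassuring, and both cohorts would share the error.

Could the holder matter as much? Position and shielding among eight mice might shift individual doses by roughly 5–15%. That is small beside a twofold shortfall and couldn't make up for it.

I could conclude that a single dose of up to about 2 Gy in young adult male C57BL/6 mice, with or without latent MCMV, left no meaningful change in these T cell subsets or vaccine responses at 19 months. I couldn't claim that 4 Gy is tolerated, because no mouse received it, or say where lasting damage begins. Before starting, I'd correct the rate for decay from the certificate date and confirm it with dosimeters in mouse phantoms in the loaded holder. A true 4 Gy should take roughly 11.4 minutes.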